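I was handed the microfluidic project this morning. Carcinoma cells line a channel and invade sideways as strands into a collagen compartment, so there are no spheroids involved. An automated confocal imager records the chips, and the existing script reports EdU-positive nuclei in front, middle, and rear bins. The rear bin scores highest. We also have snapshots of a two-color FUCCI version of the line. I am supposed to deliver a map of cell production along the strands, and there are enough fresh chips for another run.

These are still 3D strands whose cells can exchange places. If cells replicate at the rear and creep forward in G2, the script credits their divisions to the wrong bin. The front could even be the most productive. The FUCCI snapshots cannot settle it, since they resolve neither S from G2 nor G0 from G1.

I'll replace the bins with rank from the tip, because a shift of one cell could vanish inside a bin. The new classes will be S (EdU), M (phospho-histone H3), G2 (cytoplasmic cyclin B1, phospho-histone H3 negative), and cycling (Ki-67). That means adding a cytoplasmic mask.

The script must export G2/S and M/Ki-67 as well as raw fractions. My baseline is flat ratios, assuming no movement and equal phase durations everywhere. A frontward increase would flag drift even if quiescent leaders dilute the counts. The production map itself should use raw M fractions.

Separate chips make a pulse series easy: 15, 30, 60, and 120 minutes of EdU, each fixed immediately. Labeled G2 cells are younger than unlabeled ones. I'd expect the youngest to mirror S and the oldest to crowd forward, bearing in mind that late S contamination also makes the youngest look like S.

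I need one live run to get divisions per cell-hour by rank, in case tip mitoses are just slow. Single tracks will be mostly noise, so I'll align about a hundred backward from division and average signed velocity after subtracting tip motion. It should stay near zero until G2.

Would that drift be enough? I'll solve ∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit for each phase fraction, with x measured from the tip. Diffusivity D and velocity V come from my tracks, with extra negative velocity in G2. Phase durations fix the transitions, each mitosis makes two cells, and I fit spatial cycle entry to S before comparing mitotic profiles.

Other groups have had mixed results, so the map stays provisional until the live counts agree.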